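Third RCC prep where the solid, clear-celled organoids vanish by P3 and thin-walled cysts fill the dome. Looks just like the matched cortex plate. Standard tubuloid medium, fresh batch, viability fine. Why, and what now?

Normal tubular epithelium is almost certainly overgrowing your tumour. Tubuloid medium was designed to expand those cells, so even a few will overtake slow-growing clear cell RCC within three passages. Its R-spondin and A83-01 both help normal kidney, while adult RCC generally needs neither. The tumour cells may also be dying from dissociation or inadequate support, but another batch of the same medium won't fix either problem.

To confirm, test the P3 cysts for the tumour's VHL mutation or 3p loss, alongside source tissue and the cortex culture. CA9 staining is a quicker screen, although hypoxia can induce it in normal cells. PAX8 and STR typing won't reliably distinguish them.

For the next prep, I'd change these things:

- Leave out R-spondin, A83-01 and any added Wnt from the first plating. Keep EGF at 50 ng/mL, since most RCCs need it even though VHL loss induces their own EGFR ligands.
- Compare that version with your current medium, and with adherent culture in DMEM/F12 plus 10% serum. The omissions slow normal cells but may not eliminate them, so run cortex in each and look for conditions where the tumour has the advantage. If none does, withdraw each factor singly from tumour and cortex in parallel.
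- Take viable, golden-yellow tumour well away from the margin, and use separate instruments for cortex.
- Enrich part of the digest for CA9-positive cells, using beads or a gentle sort with a 100 µm nozzle. Avoid EpCAM selection, which can favour normal epithelium.
- Keep cells as small clusters, plate densely, and add 10 µM Y-27632 after splitting. Passage when the solid organoids need it, perhaps every two to three weeks, rather than when the cysts fill the dome.
- Freeze early, and genotype at P1 and P3.

You may still rescue these three cases from P0 or P1 wells or vials. Hand-pick the solid, clear organoids into their own small domes in the reduced medium. If they grow alone, competition was probably the problem. If they still fade, the conditions aren't supporting them, and I'd fall back on CA9-sorted adherent cultures for expansion, or air-liquid interface fragments for experiments lasting a few weeks.

Don't try Nutlin selection, since most clear cell RCCs are TP53 wild-type and you would risk losing the tumour too.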